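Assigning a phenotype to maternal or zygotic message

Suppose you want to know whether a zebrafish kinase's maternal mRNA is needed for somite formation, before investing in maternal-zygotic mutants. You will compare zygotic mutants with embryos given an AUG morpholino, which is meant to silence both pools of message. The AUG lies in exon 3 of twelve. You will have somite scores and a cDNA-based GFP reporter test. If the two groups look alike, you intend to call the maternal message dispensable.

Check the morpholino's effect on splicing before drawing any conclusion about maternal message. In zebrafish, an oligo covering a start codon in an internal exon can cause that exon to be skipped. Already spliced maternal RNA escapes this effect, so morphants could resemble zygotic mutants simply because mainly zygotic message was disabled. An intronless reporter cannot reveal that.

1. Align the target with genomic sequence. Note whether it sits wholly inside exon 3, adjoins a junction or spans one. A split target still matters: narrow evidence from Xenopus shows intron retention with only about 12 consecutive bases paired, and that figure is no threshold.
2. Run RT-PCR at the dose used for scoring, once the gene is being transcribed. This is the decisive test. Primers in exons 2 and 4 reveal skipping as a shorter product. Primers across a nearby intron reveal retention as a longer one. Add an intronic primer if the intron is long.
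3. Treat the RNA with DNase, include a reaction without reverse transcriptase, and require enrichment over control-injected siblings. Only then sequence the product, because genomic DNA and ordinary pre-mRNA read just like retention.
4. Quantify correctly spliced RNA against a reference transcript. Nonsense-mediated decay can make a substantial effect look like a faint band.
5. Confirm the somite phenotype with a non-overlapping morpholino and examine splicing of close paralogues, since the oligo may act on other transcripts.

If nothing changes, a large splicing effect at that site and stage is unlikely, and you can continue the comparison with specificity controls. If only normal product falls, leave the question open, since decay, failed amplification and lower expression all fit. If abnormal product is enriched, class the oligo as a splice blocker that may also block translation, and do not call the maternal message dispensable on this comparison.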